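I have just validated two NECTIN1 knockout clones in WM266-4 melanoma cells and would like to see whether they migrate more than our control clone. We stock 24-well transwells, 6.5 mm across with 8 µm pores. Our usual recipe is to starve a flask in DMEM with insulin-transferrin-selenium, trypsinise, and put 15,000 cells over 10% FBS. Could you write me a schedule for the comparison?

The essential change is to seed more cells and starve them on the membrane, so that junctions exist before they meet FBS. Your recipe starts with separated, widely spaced controls, which can cross as readily as knockouts and give you a false negative.

1. Pilot a few densities and settling times around those below. Stain for α-catenin and pick conditions that leave controls viable, with clear signal where cells meet. The density and settling effects are known from a single melanoma background, so check them in yours.
2. Detach each clone, wash out the serum and resuspend in serum-free DMEM. Leave out your supplement, because insulin, like IGF1, can suppress junction formation.
3. Add 40,000 cells in 200 µL to each insert. That is about 120,000 cells/cm² multiplied by 0.33 cm². Prepare spares too.
4. Put 600 µL of the same medium underneath and incubate for 12 hours. Extending this to 24 hours may widen the difference if the cells stay healthy.
5. At the end of that period, fix the spares. Use them to confirm control junctions and to count cells that have already crossed.
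6. Lift the remaining inserts into wells holding 600 µL of medium with 10% FBS. Keep the top serum-free, and do not rinse or resuspend the layer.
7. Fix after about 6 hours if the line is fast, or 10–24 hours if it is slow. Swab the upper face, stain, and count the underside.
8. Divide each knockout's count by its matched control count, and repeat on independent days.
9. Test the explanation by running all clones densely and sparsely, both settled and freshly seeded. Starve the freshly seeded groups in flasks for the same total time. If contacts are the brake, controls should approach the knockouts when either crowding or settling is removed.

Should the clones all migrate alike, trust that answer only if the controls in step 5 had junctions.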